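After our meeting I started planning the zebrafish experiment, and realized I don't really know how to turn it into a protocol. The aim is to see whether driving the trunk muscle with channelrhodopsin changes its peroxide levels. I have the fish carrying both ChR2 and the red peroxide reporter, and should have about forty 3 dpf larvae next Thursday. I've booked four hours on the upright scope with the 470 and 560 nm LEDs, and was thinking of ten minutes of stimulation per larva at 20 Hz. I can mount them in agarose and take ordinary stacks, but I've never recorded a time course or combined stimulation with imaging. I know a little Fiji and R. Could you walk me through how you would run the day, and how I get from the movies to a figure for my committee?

I'd make Thursday a pilot with about twelve larvae: six stimulated, three unstimulated and three illuminated ChR2-negative siblings, since blue light alone can alter red reporters.

Spend the first hour on setup. Confirm that blue pulses cause twitching, then suppress movement with para-aminoblebbistatin, as tricaine won't stop directly driven muscle. Image one plane every ten seconds: two minutes baseline, ten stimulating, three recovering. Try 5 ms pulses at 20 Hz, two seconds on and eight off, imaging between trains. Finish one larva with 1 mM peroxide as a positive control.

In Fiji, register each movie, outline the muscle and subtract background. In R, plot fluorescence divided by baseline per larva, with group means and stimulation shaded. If your reporter is HyPerRed, blue light bleaching can make traces fall even while peroxide rises. Brief pulses may bleach little, so check the illuminated siblings for fading. Contraction also shifts pH, so follow up with an identically stimulated peroxide-insensitive reporter (C199S for HyPerRed) before claiming a peroxide change. Divide each normalized trace by that control's mean at each time point; values above 1 indicate increased peroxide.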